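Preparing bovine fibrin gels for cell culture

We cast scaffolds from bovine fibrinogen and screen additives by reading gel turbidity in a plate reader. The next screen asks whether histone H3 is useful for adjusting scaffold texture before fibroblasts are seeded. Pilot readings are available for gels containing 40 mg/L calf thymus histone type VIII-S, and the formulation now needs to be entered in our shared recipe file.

1. Enter the additive as "mixed core histones, 40 mg/L," with its lot number. This product probably consists mainly of H4 and H2 variants, with only a little H3.
2. Screen H3 itself using recombinant or individually purified protein, because the mixture cannot reveal which histone acts.
3. Check every new lot by LC-MS/MS plus a gel or immunoblot with purified standards, since evidence on composition is limited.
4. Never accept a lot's identity from scaffold cloudiness or fiber width, because both respond too unpredictably to distinguish histone fractions.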